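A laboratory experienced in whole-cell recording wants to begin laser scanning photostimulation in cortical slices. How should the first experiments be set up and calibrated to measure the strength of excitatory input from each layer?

Begin with a well-characterised pathway, such as layer 4 to layer 2/3 in barrel cortex of three to four week old mice, and calibrate presynaptic firing before collecting input maps. Cut 300 µm slices with apical dendrites parallel to the surface. Recirculate about 10 ml of oxygenated ACSF containing 200 µM MNI-glutamate at room temperature, with 4 mM calcium, 4 mM magnesium and 5 µM CPP to suppress polysynaptic activity.

Deliver 355 nm light through a UV-transmitting 4x objective, starting with 1 ms flashes of about 20 mW at the specimen. Check spot position and uniformity on a fluorescent slide, measure power daily and log each flash with a photodiode.

Next, record excitation profiles in loose-patch mode from about ten excitatory cells per layer, using an 8 by 8 grid at 50 µm spacing. Adjust power until cells fire roughly one spike per effective site, mostly within 50 to 100 µm of the soma. Spikes driven from distant sites, other than along the cell's own dendrites, suggest synaptic driving and call for less power.

For input maps, patch cells at least 50 µm deep and hold them near −70 mV. Use a 16 by 16 grid at 75 µm spacing, aligned to the pia, visiting nonadjacent sites every 0.5 to 1 s. Average three maps, rejecting recordings whose access resistance changes by more than 20%.

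Measure baseline-subtracted mean current from about 7 to 50 ms after the flash. Earlier onsets usually indicate direct activation, so exclude those sites, and confirm the cutoff with a few maps in 1 µM TTX. Average by layer, using a photograph of each slice to mark boundaries.

Each pixel reflects how many neurons fired as well as their connections, so correct for spikes per cell and neuronal density when comparing layers. Direct responses mask nearby input, making paired recordings the better method within about 100 µm of the soma.

Flashes also fire parvalbumin (PV) interneurons, which probably suppress neighbouring excitatory spikes, so maps can read low, unevenly across layers. GABA-A blockers cause epileptiform activity, so once mapping works, check this bias with halorhodopsin expressed across the grid in PV-Cre mice. Map with and without 593 nm light, from 7 ms before to 60 ms after each flash, bright enough to stop PV spikes. Report each layer's ratio, and count presynaptic spikes under matching illumination.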